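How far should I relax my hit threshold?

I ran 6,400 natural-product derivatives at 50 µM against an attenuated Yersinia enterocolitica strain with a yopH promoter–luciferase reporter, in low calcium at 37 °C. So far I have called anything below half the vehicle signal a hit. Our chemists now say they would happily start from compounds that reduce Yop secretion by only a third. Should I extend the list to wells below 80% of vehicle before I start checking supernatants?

A longer list is unlikely to recover them. Secretion inhibitors dim this reporter through feedback that seems to engage only at around 70% inhibition or above. A compound that removes a third of secretion may glow just like vehicle, so you need to assay secretion for all 6,400.

Pregrow a YopM–β-lactamase strain in low calcium at 26 °C. Dispense 25 µl per well into 384-well plates, add compounds at 50 µM, and incubate for two hours at 37 °C. Spin, combine 10 µl of supernatant with 10 µl of 500 µg/ml nitrocefin, and read absorbance at 490 nm after 30 minutes.

With vehicle and secretion-null controls, inhibition is 1 − (A_compound − A_null)/(A_vehicle − A_null). Account for cell density and let replicate noise set the cutoff, aiming to detect about 30%. Keep repeatable hits whatever their luminescence, rule out toxicity and β-lactamase inhibition, and confirm them on gels of native Yops.

The feedback threshold is poorly established, and the fraction you missed is unknown. You can check your own strain by titrating strong and partial inhibitors and plotting light against secretion on gels.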